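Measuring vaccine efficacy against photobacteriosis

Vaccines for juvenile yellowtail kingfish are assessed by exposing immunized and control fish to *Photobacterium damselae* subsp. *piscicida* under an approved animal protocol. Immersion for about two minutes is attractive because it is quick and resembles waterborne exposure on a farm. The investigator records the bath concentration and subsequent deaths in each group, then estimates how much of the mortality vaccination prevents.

Standardize the route of entry before selecting a dose. With ethical approval for wounding, anesthetize each fish, make one 1–2 mm tail incision while blinded to its group, and immerse it promptly. Intact skin and mucus apparently admit few bacteria during a short exposure. Mortality in undamaged fish is therefore low and irregular up to 10⁷ CFU/mL, and titration is unlikely to yield a usable challenge. After incision, mortality rises with concentration.

Because this practice rests on little evidence, verify it beforehand in incised and intact unvaccinated fish over 10⁴–10⁷ CFU/mL. Adopt the concentration that kills roughly 60–80% of incised fish.

House marked groups together in equal numbers, which separates vaccine effects from tank effects. Transmission to uninjured tankmates is uncommon. Incised controls given a sterile bath, kept in both shared and separate water, show whether fresh wounds permit spread.

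Express efficacy as relative percent survival, 100 × (1 − vaccinated mortality/control mortality). The incision may conceal protection operating in the skin, and it may be unnecessary with other hosts or longer baths.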